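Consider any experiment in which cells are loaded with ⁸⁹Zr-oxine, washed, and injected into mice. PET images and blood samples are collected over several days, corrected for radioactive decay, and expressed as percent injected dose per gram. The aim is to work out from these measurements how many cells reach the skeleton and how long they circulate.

Equating activity with cells overstates both answers. Dying cells release zirconium, so measured activity = cell-bound metal + released metal. The second term passes through blood and accumulates in bone. Controls reveal it, but shrinking it requires excretion before deposition. Because deposition is hard to reverse, give deferoxamine, 50 mg/kg intramuscularly, 30 minutes before the cells. Because release continues, repeat three times daily through the last scan. Live cells apparently keep their label, so activity now approximates the first term. Evidence is limited, so check retention in vitro. For ⁶⁸Ga, use deferiprone.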